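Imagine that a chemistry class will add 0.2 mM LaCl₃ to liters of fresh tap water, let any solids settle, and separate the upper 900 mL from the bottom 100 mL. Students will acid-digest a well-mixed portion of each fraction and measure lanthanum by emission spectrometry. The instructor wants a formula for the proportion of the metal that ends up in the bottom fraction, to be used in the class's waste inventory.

These readings arise because the added lanthanum divides between settled solids and the liquid above them. Digestion dissolves the solids, so each reading, corrected for dilution, gives the total metal concentration in its fraction.

Call the bottom concentration B and the upper concentration U, both in mmol per liter. Amount is concentration times volume, so the fractions contain 0.1B and 0.9U mmol. The bottom share is therefore 0.1B / (0.1B + 0.9U). If nothing settles, B equals U and the share is 10%. The denominator should be close to the 0.2 mmol added, which provides a check on losses.

The same arithmetic can mislead when bacterial capture in autoclaved tap water is taken to represent real samples, which may show no enrichment. That work calls for comparing non-autoclaved water with and without bicarbonate. This class, however, measures the metal itself, in the very fractions being inventoried. No cells are being recovered and no substitute water is involved.

Run the exercise with lanthanum alone, and enter the calculated amounts in the inventory.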